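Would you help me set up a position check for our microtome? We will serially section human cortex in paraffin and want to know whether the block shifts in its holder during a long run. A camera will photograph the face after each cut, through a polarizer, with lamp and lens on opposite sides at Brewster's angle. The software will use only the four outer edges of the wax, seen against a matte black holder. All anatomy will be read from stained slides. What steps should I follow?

Your software reads only the outline of the wax, and that settles the lighting. Exact Brewster illumination causes trouble when the photographs must show anatomy in embedded human neocortex, because tissue contrast is weak and vertical stripes are prominent. People who need that anatomy keep the polarizer and raise the lamp a few degrees. Your measurement uses nothing inside the outline, and a bright reflecting face against a black holder suits it well.

1. Trim the block until the whole face is flat and all four edges are clean. Choose one point in the microtome's travel at which to take every photograph.

2. Mount the camera and lamp on opposite sides, each 57° from the surface normal. This is arctan(n) for paraffin, with n about 1.54. Make sure the reflection covers the entire face.

3. Turn the polarizer to pass the s-polarized reflection, which is the setting at which the wax looks brightest.

4. Focus, and close the aperture enough to keep the near and far edges sharp. Set an exposure that avoids saturation, then lock all the settings.

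5. Photograph a calibration grid in the plane of the face, so that you can correct the oblique view and convert pixels to distance.

6. Before cutting, return the block to the imaging position several times and photograph it each time. The spread in its measured position tells you how small a shift you can detect.

7. During the run, brush away loose wax and take a picture after each cut. Fit a straight line to each edge, and calculate the center and rotation of the outline.

8. Plot both against section number. Inspect any change beyond your baseline spread, checking whether a chipped edge or a tapering block accounts for it.

Keep the lamp exactly at Brewster's angle and run the position check as you planned.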